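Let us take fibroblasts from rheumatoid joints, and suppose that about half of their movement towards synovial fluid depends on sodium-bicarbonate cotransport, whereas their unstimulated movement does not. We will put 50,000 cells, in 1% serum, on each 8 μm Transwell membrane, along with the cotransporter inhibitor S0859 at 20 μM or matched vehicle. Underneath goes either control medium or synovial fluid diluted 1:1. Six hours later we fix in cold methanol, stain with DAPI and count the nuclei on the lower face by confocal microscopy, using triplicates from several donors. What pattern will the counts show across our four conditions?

We are counting cells that have crossed the membrane, so let's ask what else could change that number. Synovial fluid can promote division, but these fibroblasts take a day or more to double. Six hours is too short for growth to imitate much migration.

Could the inhibitor simply make the cells sluggish? S0859 can also inhibit lactate transport, but that would have to impair energy supply or pH control substantially within six hours. In buffered medium this is unlikely to dominate, and our inhibitor wells over control medium would reveal general slowing.

We might also lose free drug to albumin in the synovial fluid. However, we add it directly to the cells in only 1% serum, at roughly ten times its half-inhibitory concentration, and the chambers exchange gradually. Most of the free drug would have to disappear early to erase the effect, so modest weakening is more plausible.

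We therefore expect low, similar counts over control medium with either vehicle or S0859, the highest counts with synovial fluid and vehicle, and intermediate counts with synovial fluid and S0859. The inhibitor should remove roughly half of the stimulated movement. For illustration, if both baselines were 20 cells per field and synovial fluid gave 100, we would expect around 60 with inhibitor.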